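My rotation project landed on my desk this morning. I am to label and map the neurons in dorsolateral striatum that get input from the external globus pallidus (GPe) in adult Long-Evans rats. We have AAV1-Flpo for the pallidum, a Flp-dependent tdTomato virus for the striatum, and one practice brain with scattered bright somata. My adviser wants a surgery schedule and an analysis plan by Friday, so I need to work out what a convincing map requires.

A bright soma could mean that AAV1 crossed a synapse from GPe or traveled back up a striatal axon. I'd instinctively bet on the much heavier striatopallidal route, but that can greatly exaggerate contamination, and this design seems to mark mainly recipients. Not every lab finds the same, so I need my own evidence.

Location can provide it. GPe terminals favor matrix over striosomes about five to one, while cells projecting to GPe show no preference.

1. I'll inject AAV1-Flpo at 7 × 10^12 vg/mL, starting 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. Seven days later, I'll place the reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep, then wait over two weeks.
3. Separate rats will get 5% FluoroGold at the GPe coordinates, with at least four days before perfusion.
4. I'll also trace GPe axons on their own. Their boutons must contain VGAT rather than VGluT1 or VGluT2, or I could be mapping motor cortical or thalamic fibers, which share the matrix bias.
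5. I'll draw striosomes from mu-opioid receptor staining and give each an equally sized matrix neighbor, all inside the reporter's spread.
6. I'll count somata and work out matrix/(matrix + striosome), rat by rat. FluoroGold should land around half. If tdTomato does too, I'll suspect retrograde transport. If it moves strongly toward the terminal pattern, transsynaptic spread is supported.
7. Pessimistically calling all red striosomal cells retrograde, I'll cap contamination at roughly (1 − tdTomato fraction)/(1 − FluoroGold fraction).

That cap depends on retrograde AAV1 sampling neurons as FluoroGold does, and on the reporter working equally in both compartments. I'd better confirm that a constitutive reporter in the same capsid lights up striosomes.

If everything holds, my legend will read "putative GPe recipients." Proving individual connections would take optogenetic recording, for which I'd use a cesium chloride internal, because potassium chloride can miss many of these probably distal inputs.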